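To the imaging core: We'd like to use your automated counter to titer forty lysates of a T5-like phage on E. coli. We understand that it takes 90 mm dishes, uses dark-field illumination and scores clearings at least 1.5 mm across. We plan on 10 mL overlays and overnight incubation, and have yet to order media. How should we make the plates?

Thanks for asking before you order. Our instrument has a size cutoff, and the size of your objects depends on how far they expand through their surroundings. In that arrangement, anything that slows expansion turns into missing counts.

Your surroundings are the overlay, where a stronger gel probably hampers the phage. In conventional 0.5–0.75% agar, plaques of a T5-like phage can be only about a millimeter wide, so our software could miss most of them. Counting by eye wouldn't fully rescue the titer, which can still be severalfold low.

Please order plain bacteriological agar, and use 0.3% on a 1.5% base. That can give plaques around 3 mm across, though the size depends on the phage and host. Agarose at the same percentage can halve this, putting you near our cutoff, and may yield fewer plaques as well. Send us a pilot first, with one dilution series in 0.2%, 0.3% and 0.5% agar, in duplicate, repeated in three independent trials. We'll count those manually too, to locate the plateau. Then plate all forty lysates in the softest plateau recipe that sets dependably without plaques merging.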